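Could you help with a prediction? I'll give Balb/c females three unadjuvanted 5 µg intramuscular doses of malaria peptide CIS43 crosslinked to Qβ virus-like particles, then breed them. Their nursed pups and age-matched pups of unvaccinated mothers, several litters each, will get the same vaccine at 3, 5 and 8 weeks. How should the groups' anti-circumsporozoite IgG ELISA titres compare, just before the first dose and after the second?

Your two groups differ in what they inherit. Qβ particles are strongly immunogenic without adjuvant, so vaccinated mothers should pass on abundant IgG, before birth and especially through milk. At three weeks it will be near its peak, able to mask the peptide and speed clearance of the vaccine.

Those pups also inherit anti-Qβ antibodies, which the controls lack. These could contribute to suppression, although dense peptide display partly shields the carrier. To reverse the prediction, they would have to enhance the response enough to outweigh epitope masking, which is unlikely. They matter if you want to attribute suppression specifically to anti-peptide antibodies, which would require a group born to mothers given Qβ alone.

The ELISA also counts maternal and pup IgG together, and that contribution won't cancel between groups. With a half-life of roughly a week, about a quarter remains at the second dose and roughly 5 to 10% two weeks later, with growth diluting it further. To hide substantial suppression, the inherited titre would have to start around ten times higher than the controls' boosted titre. That is unlikely with such an immunogenic vaccine, although the residue could narrow the gap.

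I would therefore expect the ranking to flip. Just before the first dose, pups of vaccinated mothers should have high anti-circumsporozoite titres, approaching their mothers', while controls sit at background. Two to three weeks after the second dose, controls should have high titres and pups of vaccinated mothers lower ones, by severalfold as a rough estimate, because both doses were given while maternal antibody was still present.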